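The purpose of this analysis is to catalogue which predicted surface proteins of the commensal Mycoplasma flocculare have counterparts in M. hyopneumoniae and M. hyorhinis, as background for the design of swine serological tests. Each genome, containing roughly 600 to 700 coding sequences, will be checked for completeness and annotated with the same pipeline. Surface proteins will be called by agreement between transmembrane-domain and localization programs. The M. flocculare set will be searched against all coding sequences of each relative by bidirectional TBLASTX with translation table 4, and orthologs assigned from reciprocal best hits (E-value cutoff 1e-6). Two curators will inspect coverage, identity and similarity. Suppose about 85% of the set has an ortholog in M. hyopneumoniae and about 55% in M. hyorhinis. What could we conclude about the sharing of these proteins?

I first wonder whether the cutoff could manufacture this much overlap. At an E-value of 1e-6, even 700 queries would yield only about 0.001 chance matches per search direction under the statistical model. Repetitive, compositionally biased mycoplasma sequences can do worse than that, and paralogous adhesins or lipoproteins can be mispaired. However, reciprocal best hits and inspection of coverage and identity should remove most weak matches. With a surface set of perhaps 200 to 300 proteins, erasing the 30-point gap would take roughly 60 to 90 errors in one direction, whereas I would expect a handful.

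I also consider missed counterparts. Table 4 reads TGA correctly as tryptophan, completeness is checked, and searching all coding sequences avoids losses from inconsistent surface predictions. Some highly diverged genes may escape detection, especially in M. hyorhinis, so I would describe these as having no detected ortholog. The ranking still agrees with M. flocculare being closer to M. hyopneumoniae.

I would conclude that most predicted M. flocculare surface proteins have counterparts in M. hyopneumoniae, and a little over half have them in M. hyorhinis. By arithmetic, about 40–55% are shared with both, and at most about 15% lack a counterpart in either. For serology, the shared proteins are candidates for cross-reaction, particularly with M. hyopneumoniae, while the unmatched ones are candidates for M. flocculare-specific antigens. Whether they are expressed, exposed and recognised by the same antibodies is a matter for the later serum tests.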